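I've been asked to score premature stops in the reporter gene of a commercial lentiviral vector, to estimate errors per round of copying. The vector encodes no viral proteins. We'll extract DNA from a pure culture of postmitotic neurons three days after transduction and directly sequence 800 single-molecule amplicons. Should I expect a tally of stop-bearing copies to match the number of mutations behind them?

I'd be inferring events from their carriers, which overcounts whenever a carrier multiplies before sampling. In an infected person, genomes with stops can do that, probably using proteins from intact neighbours, and identical stops there usually deserve a single count.

Can anything multiply here? The vector is reverse transcribed once, and no copy can supply proteins for another round. The neurons don't divide, so they can't duplicate an integrated copy either. An error made during that one round therefore stays in one vector copy, with no descendants for me to count again.

I expect the tally to match the events. I'll count every stop-bearing copy and calculate the rate in the ordinary way.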